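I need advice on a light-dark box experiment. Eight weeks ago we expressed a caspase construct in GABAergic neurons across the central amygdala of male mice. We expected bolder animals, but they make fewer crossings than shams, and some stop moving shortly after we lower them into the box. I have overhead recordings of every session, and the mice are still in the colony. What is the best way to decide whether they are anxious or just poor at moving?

The natural first move is to add a rotarod test and measure home-cage activity. Both could be normal while missing a third explanation, which is seizures. Removing these neurons can make mice epileptic by eight weeks, and entering a new environment appears to bring on episodes. A seizure can look like freezing, and the suppression afterward cuts crossings. The evidence is limited and comes from a different ablation method, so check your own animals.

Have someone blind to group inspect the footage for facial movements, nodding, forelimb clonus, rearing with clonus and falls, and look up any unexplained deaths. Even if nothing shows, you need EEG during the test.

Fit lesioned mice and shams with frontal and parietal screws and a cerebellar reference. Record at 1 kHz with synchronized video for several days at home, then through transfer and testing in an unfamiliar box. Compare each stop with baseline and sham traces, looking for spikes or large discharges followed by flattening.

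Report how many mice seize, and calculate crossing rates with and without the time from seizure onset to EEG recovery. A persistent deficit may still stem from epilepsy, and a brief clean recording does not rule it out.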